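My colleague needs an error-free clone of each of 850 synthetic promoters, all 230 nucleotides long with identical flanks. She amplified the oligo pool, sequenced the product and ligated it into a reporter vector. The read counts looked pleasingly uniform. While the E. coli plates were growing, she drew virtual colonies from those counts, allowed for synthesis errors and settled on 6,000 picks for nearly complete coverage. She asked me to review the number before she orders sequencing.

Her estimate is a best case because the reads predate ligation, transformation and plating. Together these steps can deplete many promoters despite their matching lengths and flanks. Coverage could fall short by ten to over forty percentage points. That range rests on little evidence, and some pools clone evenly, so she needs to measure her own.

I recommend that she reserve some plates for picking and scrape representative others holding many times 6,000 colonies. She should sequence those plasmids with minimal amplification to obtain each promoter's frequency, p. A few dozen individually sequenced clones will estimate the pure, readable fraction, u, and the error-free fraction, q, although they cannot establish coverage.

Expected coverage after N picks is then the mean of 1 − (1 − u·p·q)^N across all 850 promoters, with undetected ones entered as zero. Her order should follow that curve.

If it levels off below her goal, doubling the order will mostly buy duplicates. She should instead reclone independently or have the missing promoters made as a smaller pool.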